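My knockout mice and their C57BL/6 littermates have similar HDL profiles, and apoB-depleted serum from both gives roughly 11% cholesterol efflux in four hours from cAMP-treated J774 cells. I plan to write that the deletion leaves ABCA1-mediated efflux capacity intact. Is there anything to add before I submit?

Only about a tenth of efflux to mouse serum is likely to involve ABCA1, severalfold less than experience with human samples may suggest. That is roughly 1 of your 11 points, so halving it would barely move the total. The likely range of 0-2 points is provisional, and you should check it directly.

Assay each serum with and without cAMP pretreatment, in triplicate or more. Subtract blank-corrected uninduced efflux from blank-corrected induced efflux, keep any negatives, and compare genotypes using each mouse's difference. Until then, claim only that total efflux was similar.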